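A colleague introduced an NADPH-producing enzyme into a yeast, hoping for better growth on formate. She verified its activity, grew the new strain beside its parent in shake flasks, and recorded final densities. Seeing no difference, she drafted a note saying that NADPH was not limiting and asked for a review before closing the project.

Final density reflects an enzyme's benefit minus its costs, and extra NADPH can carry an oxidative cost, particularly when formate impairs respiration. Her conclusion is therefore premature. She should repeat the comparison with and without a radical scavenger, using replicate clones and matched solvent. If protection helps the engineered yeast proportionally more and lifts it above the protected parent, the enzyme had a concealed benefit. Other labs see inconsistent responses to added NADPH, so she should also check that her construct raises reactive oxygen species and that the scavenger lowers them.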